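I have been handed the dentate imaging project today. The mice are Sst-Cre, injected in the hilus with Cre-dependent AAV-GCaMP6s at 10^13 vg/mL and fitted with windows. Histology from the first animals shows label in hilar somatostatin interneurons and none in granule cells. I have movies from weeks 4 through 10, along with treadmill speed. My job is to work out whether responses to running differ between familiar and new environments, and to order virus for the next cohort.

A slow indicator at high titer in the dentate makes me stop and think, because that combination can produce generalized seizures around six to eight weeks after injection. If that applied here, I would move to GCaMP6f and pilot lower doses with EEG before ordering anything.

But the problem arises from strong expression in granule cells, which become more excitable and let too much excitation into the hippocampus. Our label is in interneurons, and the sections show that the granule cells have none. The cause is absent, so I have no reason to give up sensitivity or to distrust the middle weeks.

I will carry on as usual. I will correct motion, outline the cells, subtract neuropil and calculate ΔF/F. Then I will align the traces to running onset and compare environments at matched speeds, treating the mouse as the unit of replication. I will reorder the same GCaMP6s vector and keep our routine histology, which will confirm that expression stays confined to the intended cells in the next cohort.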